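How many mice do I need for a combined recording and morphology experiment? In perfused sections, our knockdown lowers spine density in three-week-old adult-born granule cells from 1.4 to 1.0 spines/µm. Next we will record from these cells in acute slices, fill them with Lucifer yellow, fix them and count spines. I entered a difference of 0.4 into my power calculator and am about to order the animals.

Enter about 0.22 instead. Even brilliantly filled immature granule cells can have only around 0.56 times their perfused density, and spine gains in sliced CA1 do not predict their behavior. Both groups appear to fall proportionally, preserving the ratio while reducing your difference to 0.4 × 0.56.

Sample size scales with (SD/difference)², so you would need roughly three times as many mice if the standard deviation stayed unchanged, and fewer if it also shrank. Support for the factor is limited, so pilot both preparations to estimate it and the spread before ordering.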